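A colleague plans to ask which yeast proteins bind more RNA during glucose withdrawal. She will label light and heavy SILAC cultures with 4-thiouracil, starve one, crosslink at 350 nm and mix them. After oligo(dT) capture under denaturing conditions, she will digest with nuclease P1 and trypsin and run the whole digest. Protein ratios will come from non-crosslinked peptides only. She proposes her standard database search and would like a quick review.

The standard search is appropriate. Yeast, 4-thiouracil and P1 do bring to mind a difficulty in mapping crosslink sites. After extended P1 digestion and TiO₂ enrichment, the adduct identified most often has two phosphates (+385.9916 Da), so looking only for the expected monophosphate (+306.0253 Da) misses it. That matters when the peptide being identified still has a nucleotide attached.

Her ratios come entirely from peptides with no RNA on them. The crosslink serves to hold each protein on the beads during washing, and the protein's remaining peptides report how much was captured. Their masses are the same however many phosphates sit at the crosslink. She can therefore follow the ordinary procedure.

1. Confirm that heavy amino acid incorporation is essentially complete, and prepare biological replicates that include a label swap.
2. Mix equal amounts of the two cultures, and save some input lysate before capture. Process an unirradiated control to reveal proteins that come down without crosslinking.
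3. Search against the yeast proteome and common contaminants, with tryptic specificity and the appropriate SILAC labels. Set the cysteine alkylation as fixed, and methionine oxidation and protein N-terminal acetylation as variable.
4. Filter peptides and proteins to a 1% false discovery rate, and require at least two quantified peptides for each protein ratio.
5. Correct for unequal mixing using the input, and compare each captured protein's ratio with its input ratio. This separates a change in RNA association from a change in protein abundance.
6. Test the corrected log ratios across replicates, adjust for multiple testing, and check that the heavy-to-light ratios of the hits invert when the labels are swapped.

Adding nucleotide adducts would enlarge the search without contributing any peptide that she intends to quantify. She should go ahead with the search as proposed.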